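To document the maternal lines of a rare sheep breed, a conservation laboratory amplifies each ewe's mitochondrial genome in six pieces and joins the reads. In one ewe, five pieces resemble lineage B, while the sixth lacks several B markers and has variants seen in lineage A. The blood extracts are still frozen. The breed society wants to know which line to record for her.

Return to the ewe's original extract and amplify both the entire sixth piece, including overlaps, and at least one other piece that distinguishes A from B. The need for both follows from how the assembly arose.

The ewe inherited her mtDNA without recombination, so all six pieces should share one ancestry. Each piece, however, passed through its own tube. An ancestry change at a piece boundary therefore suggests exchanged material.

Two histories produce this assembly. Either a B ewe acquired one foreign piece, or an A ewe acquired five. The first is more common, but a single wrong template tube used for five reactions can cause the second.

Now predict the repeats. Under the first history, the sixth piece becomes B and the majority stays B, so you replace that whole piece. Under the second, the sixth piece reproduces perfectly, although most of the assembly is wrong. Only the fresh majority piece exposes this by becoming A, which calls for resequencing everything. Should both lineages persist, examine contamination or nuclear copies before recording either.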